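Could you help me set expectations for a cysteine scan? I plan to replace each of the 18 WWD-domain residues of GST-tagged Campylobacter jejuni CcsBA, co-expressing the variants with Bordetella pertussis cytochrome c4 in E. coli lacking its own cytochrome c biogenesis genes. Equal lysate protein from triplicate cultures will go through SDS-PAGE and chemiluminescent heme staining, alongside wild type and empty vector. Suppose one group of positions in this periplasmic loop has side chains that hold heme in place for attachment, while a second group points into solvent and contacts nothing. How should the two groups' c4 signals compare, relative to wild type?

If this scan misled despite good wild-type and empty-vector lanes, the likeliest cause would be a variant that lost its c4 signal because CcsBA folded or accumulated poorly. Equal lysate loading cannot reveal that, so the position would be wrongly scored as a heme contact. This is plausible for structural residues in a conserved loop, but unlikely for side chains that face solvent and touch nothing. An anti-GST blot of membranes would check the abundance of weak variants.

The new thiol is another unseen variable. In the periplasm it could form a disulfide with the apocytochrome's CXXCH motif or another cysteine. To erase the contrast, this would have to trap much of the enzyme at most solvent-facing positions. Trapping depends on geometry and competes with periplasmic reduction, so an occasional outlier is more likely. A cysteine beside a heme vinyl group could also form a covalent adduct, but that would mainly affect contact positions and reinforce their defect.

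The readout itself suits the question, because covalently attached heme stays with c4 through SDS-PAGE, and attachment in this host depends on CcsBA.

The heme-holding group should therefore give clearly weaker c4 signals than wild type, ranging from partial activity to the empty-vector background for essential contacts. The solvent-facing group should stay near wild type. Quantifying the c4 band in unsaturated exposures will preserve the partial defects.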